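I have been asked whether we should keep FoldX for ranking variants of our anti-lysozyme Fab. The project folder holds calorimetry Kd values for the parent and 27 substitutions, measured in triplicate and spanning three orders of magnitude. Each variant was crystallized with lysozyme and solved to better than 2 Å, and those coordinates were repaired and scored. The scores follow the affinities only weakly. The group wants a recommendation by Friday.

Tables like this come from passing one set of coordinates per variant through an energy function, so I should first ask where the coordinates came from. Often a program builds them all from the parent's structure. A weak correlation then reflects that program and the score together, because errors shared by its models can survive minimization, repair and averaging. In that case I would rebuild with a second program, making sure one of the two was Rosetta, before blaming FoldX.

Here, though, each variant was scored on its own well-resolved crystal structure. The backbone shifts and binding orientations were observed, and there is no builder to vary. I can assess the score directly.

I will convert the affinities with ΔG = RT ln Kd, calculate the Pearson correlation, and bootstrap over variants for an interval. The triplicates will show how small the measurement error is against a range of about 4 kcal/mol. If even the top of the interval is too low to be useful, I will recommend dropping FoldX for this Fab.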